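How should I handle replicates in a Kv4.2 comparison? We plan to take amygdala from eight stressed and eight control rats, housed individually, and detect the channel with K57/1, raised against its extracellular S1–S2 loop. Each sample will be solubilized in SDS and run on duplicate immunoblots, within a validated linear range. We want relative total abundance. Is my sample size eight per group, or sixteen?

Before counting replicates, make sure that each measures what you intend. You have a probe assigned to one side of a membrane, and such assignments can fail in fixed tissue, so that looking only on the predicted side misses the signal. K57/1 itself specifically labels the cytoplasmic side in aldehyde-fixed rodent amygdala, for reasons still unknown. If you were counting extracellular gold, no amount of replication would rescue the result.

That mistake requires a cell membrane with an inside and an outside, however. Your samples will be dissolved in SDS, and a band has no sidedness to misjudge.

Your sample size is eight per group. Balance the groups across blots, normalize to total protein, and average each rat's duplicates. Then compare the K57/1 signals just as you would for any other immunoblot.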